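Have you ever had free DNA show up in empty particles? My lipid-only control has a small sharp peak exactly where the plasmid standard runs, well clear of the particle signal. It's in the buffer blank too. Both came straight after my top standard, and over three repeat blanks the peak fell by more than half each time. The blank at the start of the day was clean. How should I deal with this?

This is carryover from your top standard. A clean first blank, followed by a peak that appears after the standard and fades with each injection, is the classic pattern, and it gives you no reason to suspect DNA in the empty particles.

Replace the inlet buffer, rinse vials and caps, and use fresh aliquots of the blank and lipid-only control, since the capillary tip may have contaminated them. Clean the outside of the inlet and electrode, then add a water dip after each injection. On bare silica, rinse between runs with 0.1 M NaOH for two minutes, water for one and buffer for three. For a coated capillary, use a longer rinse with the maker's approved wash.

Check the fix by running the top standard, a blank and then the lipid-only control. Aim for no detectable peak, or at least one below 20% of your lowest standard and negligible beside your samples. If it persists, lower the top standard or keep two or three blanks after it.

From now on, run controls and low samples first and standards from low to high. Repeat any samples that closely followed the top standard, because carryover would make their encapsulation look worse. Don't subtract the blank, as the contribution changes with every injection.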